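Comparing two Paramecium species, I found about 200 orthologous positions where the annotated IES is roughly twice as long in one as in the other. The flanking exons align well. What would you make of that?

My best bet is ordinary length divergence at conserved IES sites. IES positions are often preserved while their sequences change quickly, and 200 would be a small share of the thousands of sites that two aurelia species typically share. A twofold ratio also arises easily: lengths cluster near 27 bp and then at roughly 10 bp intervals from about 45 bp, so a move from 27 to 55 bp looks like doubling without any duplication.

First plot one species' lengths against the other's for all shared sites. If your 200 are just part of the scatter, they need no special explanation. If they form a distinct line at twofold, or are nearly always longer in the same species, look harder at the methods, especially if the catalogues came from different pipelines.

Next, compare each long IES with itself and its short partner using dot plots. Two near-identical halves suggest either a tandem duplication or an assembly error. Extra sequence that matches other germline loci suggests a mobile element insertion, or an older element that has decayed further in the other species. Extra sequence that also appears at that locus in MAC reads points to a wrong boundary or two merged calls. Use shuffled sequences as a control, since short AT-rich sequences align by chance, and don't be surprised if distant species show no similarity.

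Before interpreting any of these, check about twenty against raw reads from both species. Germline reads should span the short elements completely and support both ends and any internal repeat junction of the longer ones. Deleting each IES should reproduce its own MAC junction with one TA left. If the product is a few bases short, try two TA-bounded deletions, since two IESs with a tiny retained spacer can align as one, though strict pipelines usually reject such calls. If these checks still fail, call both species again with one pipeline, and settle doubtful cases by PCR and Sanger sequencing of germline-enriched DNA.

For those that hold up, add a third species to distinguish gain from loss. IESs tend to shorten with age, so the long version may well be ancestral.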